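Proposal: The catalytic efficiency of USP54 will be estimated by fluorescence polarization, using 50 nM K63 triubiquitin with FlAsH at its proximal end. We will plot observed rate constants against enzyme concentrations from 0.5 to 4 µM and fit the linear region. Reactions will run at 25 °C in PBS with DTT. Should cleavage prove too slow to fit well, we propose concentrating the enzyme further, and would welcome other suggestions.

Review: Readers may question the pseudo-first-order treatment, but enzyme is in at least tenfold excess throughout. My concern is that the source of the signal is present during catalysis and is never varied. Any effect it has on turnover gets folded into the fitted constant, which is then published as a property of the enzyme.

FlAsH reduces USP54 activity, and if that effect persists with enzyme in excess over 50 nM substrate, your efficiency would come out low however good the fit became. An interaction between the arsenical and the enzyme's thiols is plausible but unconfirmed, and the loss isn't known well enough to correct for.

The effort would be better spent on a new substrate, ideally from the outset. Place a single cysteine in a C-terminal extension of the proximal ubiquitin and label it with TAMRA–maleimide, using 1.1 equivalents in PBS with 1 mM TCEP for one hour. Quench and remove unreacted dye. Before revising the enzyme range, compare these chains with unlabeled ones on Coomassie gels, at 3 µM substrate and 300 nM USP54. If cleavage is comparable, run the polarization series with the TAMRA chains.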